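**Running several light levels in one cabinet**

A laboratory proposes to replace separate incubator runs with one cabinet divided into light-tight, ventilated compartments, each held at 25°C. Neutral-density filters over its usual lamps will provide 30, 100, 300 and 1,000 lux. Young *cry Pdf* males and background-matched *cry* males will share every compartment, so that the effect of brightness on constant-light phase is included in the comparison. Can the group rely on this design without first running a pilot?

Yes. Comparing matched genotypes at several measured intensities is itself the test that a pilot would provide. The flies, temperature and light range are also those in which the dependence is known. Between 30 and 1,000 lux, the *cry Pdf* peak moves about half a day, enough to turn an apparent delay into an apparent advance, while the control peak moves under an hour. A single compartment would give a direction valid only for its own lighting. The proposed levels are well placed, since most of the movement occurs by 300 lux.

Begin by measuring lux and irradiance at the tube positions with the filters fitted. Load about 30 males of each genotype side by side in every compartment. Entrain them for five or six days in 12:12 light-dark, and then record nine days of constant light.

Estimate phase on day two, as double-mutant rhythms tend to fade after four or five cycles. Fit a cosine to each fly's activity and take the time of its maximum. Where these times cluster, calculate the group's circular mean. Where they do not, assign no group phase.

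Within each compartment, subtract the control mean from the mutant mean and apply ((difference + 12) mod 24) − 12. Positive values mean later activity and negative values mean earlier activity. A raw difference of 19 hours, for example, becomes −5. Give no direction to a value close to twelve hours.

Use days three to nine for rhythmicity and period. At 300 lux, expect more than half of the double mutants to score arrhythmic, and the remainder to have periods about two hours shorter than controls.

The group should proceed directly to the full experiment and report the difference in activity timing at each intensity, naming one direction for the whole range only if the compartments agree.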